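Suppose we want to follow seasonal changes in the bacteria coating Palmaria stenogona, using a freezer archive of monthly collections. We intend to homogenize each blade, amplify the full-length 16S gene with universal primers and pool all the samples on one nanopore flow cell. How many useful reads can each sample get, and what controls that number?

Universal primers copy 16S genes from chloroplasts as well as bacteria. If an extract holds B bacterial and C chloroplast copies that amplify equally well, N reads will include about N × B/(B + C) bacterial ones. Only the ratio matters, so doubling both kinds of DNA gains nothing on any sequencer.

Homogenizing opens host cells and adds to C. Even swabbing injures them. We therefore want to detach the bacteria and leave the blade behind. In this frozen alga, washing gives less DNA but a smaller chloroplast fraction, presumably by keeping host cells whole.

To raise B, add 1% BFR Peroxyvir biofilm remover to phosphate-buffered saline, and shake 1.5–5 g of blade in it for two hours at 25 °C and 180 rpm. Sediment debris at 300 × g for 15 minutes. Collect bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C. Extract with GeneJET Genomic, carry a reagent blank through sequencing, and dilute extracts that resist amplification.

Chloroplasts can still take roughly two-fifths of reads. We will therefore wash every month's sample and initially budget N as our bacterial target divided by 0.6.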